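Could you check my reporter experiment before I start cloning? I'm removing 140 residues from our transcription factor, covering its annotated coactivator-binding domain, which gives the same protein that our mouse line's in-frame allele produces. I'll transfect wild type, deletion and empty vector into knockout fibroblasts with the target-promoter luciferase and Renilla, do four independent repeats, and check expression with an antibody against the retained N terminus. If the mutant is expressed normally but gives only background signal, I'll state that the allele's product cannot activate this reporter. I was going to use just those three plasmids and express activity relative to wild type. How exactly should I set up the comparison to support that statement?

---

What else might those 140 residues do? They could carry a nuclear localisation signal, support folding or help DNA binding. Losing any of these could silence the reporter despite a normal blot. Would that make your statement wrong? No. You are claiming that the product cannot activate this reporter, without saying why. The construct also encodes the same protein as the mouse allele, so any such defect belongs to that product.

Could the antibody mislead me? Its epitope is retained, so detection on a denaturing blot should be comparable. Could endogenous factor mask the result or partner with the mutant? The knockout cells remove that possibility. Might fibroblasts lack a needed cofactor? Then wild type would fail too, and you would see it.

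Is Renilla only a transfection marker? Its promoter can respond to an overexpressed factor. However, you will already have raw readings from both channels. A rise in Renilla large enough to hide real activation would be obvious there. The expression backbone can also compete for transcription machinery, but the matched empty vector accounts for that. I see no need for a fourth construct.

How would I run it? I would use the same backbone for all three, with equal expression plasmid, reporter, Renilla and total DNA in every well. Put all conditions on each plate in triplicate, and blot parallel wells. Average the firefly to Renilla ratios within each repeat, giving four independent values per condition. Display them relative to wild type, with empty vector visible as the baseline. Analyse the log ratios before that rescaling, paired by repeat. Report mutant over empty vector with its confidence interval, since being below wild type does not itself show inactivity.

Go ahead with the three plasmids. If wild type activates clearly and the normally expressed mutant sits tightly at baseline, I am confident your statement is supported in these cells.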